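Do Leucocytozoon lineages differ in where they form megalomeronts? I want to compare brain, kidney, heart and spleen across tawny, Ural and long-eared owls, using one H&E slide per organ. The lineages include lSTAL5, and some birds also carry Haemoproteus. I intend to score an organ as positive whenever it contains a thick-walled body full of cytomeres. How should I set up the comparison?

Verify the stages first, or you could create a false organ preference. In tawny owl brain and kidney, lSTAL5 can form clusters of apparent meronts inside vessels, with the vessel wall passing for a capsule. Very few birds support this, and the brain interpretation is chiefly morphological. Nobody knows whether your other hosts and lineages do it, so check them all alike.

For coinfected birds, hybridize separate sections with genus-specific probes and positive controls, because Haemoproteus megalomeronts are also thick-walled and have no central body. That settles genus only.

For each Leucocytozoon structure lacking a central body, search more levels and stain an adjacent section for smooth muscle actin, confirming that normal vessels label. Read its own wall and encircling cells alongside any lining, luminal erythrocytes or branches. Blood alone is insufficient, as ruptured megalomeronts can contain it.

Then make three columns. Megalomeronts need a central body within one enlarged host cell. Intravascular clusters consistent with meronts need actin labeling, a vascular feature and no central body. The rest are undetermined. Compare lineages with those columns kept separate.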